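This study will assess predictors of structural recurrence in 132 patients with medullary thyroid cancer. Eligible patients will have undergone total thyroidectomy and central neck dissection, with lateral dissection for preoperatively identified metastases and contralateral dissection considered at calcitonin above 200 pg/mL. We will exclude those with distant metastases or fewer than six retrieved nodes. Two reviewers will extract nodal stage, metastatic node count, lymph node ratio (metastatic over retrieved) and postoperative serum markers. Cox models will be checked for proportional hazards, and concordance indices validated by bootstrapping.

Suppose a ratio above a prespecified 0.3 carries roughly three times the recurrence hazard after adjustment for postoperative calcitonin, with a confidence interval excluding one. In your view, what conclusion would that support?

Let's imagine that the threefold hazard fails to hold elsewhere, although our reviewers agreed, hazards looked proportional and the bootstrap was reassuring. Working backwards, we would look for something built into the data, because resampling reproduces whatever the surgery put there.

The first candidate is the denominator. Three positive nodes give us 0.5 if six are retrieved, but 0.15 if twenty are, so a high ratio could partly mark a limited operation. To explain a tripled hazard, though, retrieval differences would have to move many patients across 0.3 and be strongly tied to recurrence. Here everyone has a central dissection, very small yields are excluded, and wider surgery follows stated indications. We also adjust for postoperative calcitonin, which captures much of the disease an incomplete operation leaves behind. Some blurring near the threshold is likely, but it is unlikely to create the whole association.

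Next we ask whether we have credited the ratio with too much. It overlaps with positive node count and nodal stage, and the low-ratio group includes any node-negative patients. With 132 patients we might have, roughly, a few dozen recurrences, enough to detect a strong association but probably too few to rank closely related predictors. That limits a claim of superiority without undermining the association itself.

So we would conclude that a ratio above 0.3 is associated with a higher hazard of structural recurrence, independently of postoperative calcitonin as modelled, in similarly operated patients with at least six retrieved nodes and no distant metastases. The prespecified threshold strengthens that reading, and threefold is our best estimate, probably with a wide interval. This supports the ratio as a prognostic marker alongside calcitonin, pending external validation. It does not establish that the ratio outperforms node count or stage, or that removing more nodes would prevent recurrence.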